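When you profile a phosphatase on an antibody-stained phosphopeptide array, lost signal does not by itself establish dephosphorylation, because the readout measures antibody binding. Naming substrates from an enzyme-versus-buffer comparison alone therefore risks building motifs and follow-up work on peptides the enzyme never touched.

Even an inactive protein may give hits. The C267A mutant of the weak tyrosine phosphatase XopH is inactive in solution, yet may give more array hits than the active enzyme, although that excess could be a one-off, such as staining variation between slides. Its cause is unknown. Bound enzyme could hide the epitope in other systems, but neither active XopH nor this mutant does so. For other phosphatases and antibody-stained arrays, run the following check before interpreting the hit list.

Incubate duplicate slides with buffer, active enzyme, and an equal concentration of catalytic mutant. One option is 10 µg/mL protein for 2 hours. Replicate spots on one slide cannot reveal variation between slides. Calculate loss as 1 − (treated signal / buffer signal), and apply one threshold, such as 70%, to every comparison, including buffer against buffer.

If only active enzyme gives hits, move on to confirmation in solution. If buffer gives hits or duplicates disagree, work on staining and normalization first. If mutant hits recur, try stripping bound protein before staining, treating buffer slides identically. One way is to wash with 6 M and then 3 M urea for 20 minutes each. Restored signal indicates masking, while persistent loss calls for testing whether the mutant preparation forms product in solution.

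A plain enzyme-versus-buffer array is still adequate for shortlisting peptides that you will confirm individually, since false hits then cost only time. Active XopH does dephosphorylate its top array hit in solution. Assays that measure product directly, such as HPLC or phosphate release, need no masking controls.

For confirmation, test soluble versions of your hits beside a randomly chosen non-hit and a known substrate. One way is to use 0.5–50 µM peptide, stop reactions at several times from 1 to 120 minutes with trifluoroacetic acid at a final concentration of 1%, and quantify the phosphorylated and dephosphorylated forms by HPLC. Report array hits as candidates, and call a peptide a substrate only after you have measured product formation in solution.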